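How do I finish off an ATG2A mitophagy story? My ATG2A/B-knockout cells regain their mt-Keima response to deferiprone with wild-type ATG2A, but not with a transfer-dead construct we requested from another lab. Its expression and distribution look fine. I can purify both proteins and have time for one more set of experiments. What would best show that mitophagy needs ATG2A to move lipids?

Most people would first run a bulk dequenching assay to confirm that the mutant is inactive. Unfortunately, a low signal is expected whether it cannot pass lipid along or cannot tether the vesicles. Your images leave the same gap, because reaching one membrane does not demonstrate capture of another.

Ask the donating lab whether they measured tethering for that precise construct under relevant conditions. If they did not, spend your time there. Coat beads with membranes, add fluorescent liposomes and quantify bead fluorescence over a range of mutant and wild-type concentrations, including zero. A single saturating dose could make a weak tether look healthy. Run transfer alongside, keeping lipids, vesicle sizes and binding partners the same.

Your mutant may well pass. The concern comes from a lone qualitative in vitro observation, and nobody knows how general it is. If it tethers normally but fails to transfer, your interpretation is supported. If it tethers poorly, say that the residues matter beyond localisation and that the two activities remain unseparated.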